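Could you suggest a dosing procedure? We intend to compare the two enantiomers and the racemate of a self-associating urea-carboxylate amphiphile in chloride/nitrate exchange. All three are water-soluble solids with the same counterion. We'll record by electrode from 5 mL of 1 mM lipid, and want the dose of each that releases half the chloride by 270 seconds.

The step to think about is the concentrated solution, because your samples interact with themselves as well as with membranes. For such substances, a potency can depend on how the dose was prepared, even when everything appears dissolved.

Solubility will tempt you towards water. However, salts of this kind can show no significant chloride efflux from plain water while being active from DMSO. You might get three flat curves and abandon a working scaffold. This is unexplained and inconsistent across laboratories, and in a pH-gradient assay some family members perform similarly from DMSO and 95:5 water/ethanol.

I would dissolve all three at 5 mM in neat DMSO and inject them undiluted, with stirring. Begin at 100 µL, which is 10 mol%, and build the curves by changing volume alone, since stock concentration can affect aggregation. Expect to need more than 15 mol%, and let leakage in volume-matched blanks set the ceiling. DMSO doesn't always prevent aggregation, particularly of racemates, so examine that stock by quantitative proton NMR against an internal standard, where large aggregates should appear as missing signal.

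Finally, see whether delivery matters for you by running one enantiomer from both aqueous solvents too, at an identical dose in the same vesicle batch. Compare after blank subtraction, and publish stock solvent and concentration beside all three values.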